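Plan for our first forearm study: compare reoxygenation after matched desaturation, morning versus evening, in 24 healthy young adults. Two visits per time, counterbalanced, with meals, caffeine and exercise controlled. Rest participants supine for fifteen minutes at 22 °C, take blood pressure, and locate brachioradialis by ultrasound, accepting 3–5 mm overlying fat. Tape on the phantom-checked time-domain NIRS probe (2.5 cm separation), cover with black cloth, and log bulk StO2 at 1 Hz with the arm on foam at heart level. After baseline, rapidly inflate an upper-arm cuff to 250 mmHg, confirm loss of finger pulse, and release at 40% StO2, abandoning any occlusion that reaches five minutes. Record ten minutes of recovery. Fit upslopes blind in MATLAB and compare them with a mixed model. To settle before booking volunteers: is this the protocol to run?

Releasing the cuff at a fixed saturation is sensible in principle, because a fixed duration could produce different degrees of desaturation in the morning and evening. The comparison nevertheless depends on nearly everyone reaching the target.

The measurement itself looks sound. Fat of 3–5 mm is thin enough for useful muscle sensitivity at 2.5 cm separation, and the cloth excludes ambient light. Rapid inflation to 250 mmHg with loss of the finger pulse makes continued arterial inflow unlikely. Sampling at 1 Hz gives enough points for an upslope lasting ten seconds or more, and posture and temperature are controlled.

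The weak point is the combination of a 40% target and a five-minute limit. Bulk time-domain saturation includes some slowly desaturating superficial tissue, and it need not fall as far as readings from continuous-wave devices. As a rough estimate, a resting forearm might start at 65–70% and lose four to eight points per minute, with the decline slowing later. Reaching 40% would then take roughly three to eight minutes, placing the limit well inside the plausible range. A phantom check cannot establish whether these volunteers will get there in time.

Many technically perfect occlusions could therefore be abandoned. Those losses would select against people with higher starting saturation, thicker fat or lower resting oxygen consumption. If consumption or baseline saturation varies with time of day, morning and evening would lose different visits. A mixed model could not be relied on to repair this, because the missing slopes would be tied to the physiology under study.

The protocol should be run with one change: fix the release target after a short pilot using this probe and five-minute occlusions at both times of day. Choose a value that even the slowest desaturators reach comfortably, perhaps around 50%, and retain 40% only if it passes that test. The fraction of visits at risk is uncertain, but substantial loss is likely enough to settle this before booking the main study.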